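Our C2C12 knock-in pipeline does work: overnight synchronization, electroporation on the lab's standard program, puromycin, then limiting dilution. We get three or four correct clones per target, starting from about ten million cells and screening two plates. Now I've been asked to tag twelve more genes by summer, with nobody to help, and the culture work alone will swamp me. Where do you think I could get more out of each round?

I'd first raise the fraction of correct cells before cloning, since clone handling is probably your biggest burden.

- Try 0.5 to 1 µM AZD7648 for 24 to 48 hours after pulsing, checking final clones for large deletions.
- Compare synchronized and unsynchronized cells on a proven target. Dropping synchronization may improve survival and saves a step. If you use nocodazole, it can make a standard pulse lethal to fibroblasts. C2C12 may differ, so test arrested cells at 75%, 85% and 100% of your usual voltage and keep whichever gives the most live transfected cells.
- Test Cas9 RNP with one million cells per reaction, which also eliminates guide cloning. If puromycin resistance comes from your Cas9 plasmid, you'll need another enrichment method.
- Sort single cells if the tag is fluorescent, or use a promoterless 2A-puro donor for genes expressed in myoblasts.

Run three staggered batches of four genes, and junction-test and freeze each pool before cloning. Validated pools may suffice for localization. Keep cultures below 70% confluence, and confirm that final clones still differentiate.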